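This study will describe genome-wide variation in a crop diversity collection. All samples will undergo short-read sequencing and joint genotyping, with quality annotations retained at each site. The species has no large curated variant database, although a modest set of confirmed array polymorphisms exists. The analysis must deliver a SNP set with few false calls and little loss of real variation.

Confirmed markers will qualify as training and truth sites only if they are also well called in this dataset. Any with QD < 2, FS > 60, MQ < 40 or SOR > 3 will lose both roles. VariantRecalibrator will then score the complete, unfiltered callset using those that qualify. This order matters because the model treats each marker's annotations as acceptable, however poor the reads. A 99.9% tranche can discard only one truth site per thousand, so an unscreened list would loosen the standard for every candidate SNP.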